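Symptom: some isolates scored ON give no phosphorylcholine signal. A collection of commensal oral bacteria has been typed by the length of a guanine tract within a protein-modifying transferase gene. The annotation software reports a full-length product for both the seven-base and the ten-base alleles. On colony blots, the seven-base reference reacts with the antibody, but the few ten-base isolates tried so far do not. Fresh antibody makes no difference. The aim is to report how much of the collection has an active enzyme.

Possible cause: The software checks only the reading frame. Ten bases encode one more amino acid than seven, and this can be enough to inactivate a transferase. The effect is documented for only one enzyme, so confirm it in yours.

Action: Remove all ten-base isolates from the ON count and relabel them "in frame, function unresolved". Do likewise for any other untested length that differs from seven by a multiple of three. With A isolates ON, U unresolved and N in total, report A/N to (A + U)/N for now.

Confirmation: Retest several independent ten-base isolates by denaturing immunoblot or mass spectrometry, because neighbouring sugars can conceal phosphorylcholine on intact cells. Include seven-base and frameshifted controls, and verify tract length in the cultures tested. Check also that the acceptor protein is expressed, as it may have switched off separately.

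Interpretation: Assign OFF to this length if the modification is consistently undetectable, and restore ON if it is consistently found. Mixed results call for inspection of the other pathway genes.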